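In common laboratory yeast, a damaged regulator called Hap1 raises free heme. A fluorescent heme sensor's customary baseline comes from these cells, so healthy strains look deficient beside them. The general difficulty is that a reference stock's private oddity becomes the standard for judging everything else.

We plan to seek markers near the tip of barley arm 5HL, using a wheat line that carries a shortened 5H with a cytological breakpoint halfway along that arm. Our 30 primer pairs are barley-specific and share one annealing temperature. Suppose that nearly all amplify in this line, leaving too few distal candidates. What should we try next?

Here too, one stock defines the scale, and its peculiarities would pass for properties of the things measured. If barley sequence from beyond the break survives anywhere in the line, PCR will detect it, and distal markers will be rejected as proximal. That is only a suspicion for this material, but test it before designing new primers.

There is a precedent in wheat. Deletion 1AL6, nominally broken at 0.56, retains some markers from beyond 0.61 for unconfirmed reasons, so bins there should come from 1AL3 and 1AL1. For barley, score your markers and several known distal ones on at least two more independent 5HL deletions. Anything missing from a longer arm should be missing from every shorter one. If one line repeatedly breaks that order, drop its boundary and bin with the others.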